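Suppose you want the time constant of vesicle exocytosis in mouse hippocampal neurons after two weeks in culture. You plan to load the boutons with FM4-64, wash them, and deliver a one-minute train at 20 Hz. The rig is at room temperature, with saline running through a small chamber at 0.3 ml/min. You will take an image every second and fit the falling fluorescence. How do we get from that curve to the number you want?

A quick fit could make exocytosis look slower than it is, because the signal falls only when dye actually leaves. Under these conditions FM4-64 destains faster with the scavenger Captisol present, catching up with FM2-10, a dye that leaves membranes far more readily. So flowing saline may not be clearing it in time.

Put 1 mM Captisol in the wash and keep it flowing through the train. Then interleave four conditions: FM4-64 loaded at 15 μM and FM2-10 loaded at 100 μM, each with and without Captisol, and each through its own filters. Compare the fraction lost per second.

Is Captisol sure to work? No. The speed-up rests on a qualitative comparison of curves, and labs get different results, which is why you test it on your rig.

If FM2-10 still leads with Captisol, improve clearance before fitting. If both dyes accelerate, check release with pHluorin. If all four curves agree, plain saline will do. If FM4-64 rises to an unchanged FM2-10 rate, use Captisol in every run and fit those curves.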